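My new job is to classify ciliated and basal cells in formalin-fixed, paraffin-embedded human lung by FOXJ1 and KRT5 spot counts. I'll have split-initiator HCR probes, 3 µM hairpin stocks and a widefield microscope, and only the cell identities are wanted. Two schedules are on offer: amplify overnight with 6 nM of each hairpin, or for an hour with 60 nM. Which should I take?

Both options restrain an amplifier, one by supply and the other by time, in a specimen with a glow of its own. Some restraint makes sense, because a large excess given many hours can produce signal away from any target. But the two restraints needn't cost the same, and real spots must still outshine the specimen.

What I'm avoiding is 60 nM overnight, which can add false spots, probably because unneeded hairpins stick or start chains by themselves. Cutting to an hour also dims true spots, however. Against autofluorescent lung I could lose the fainter ones, and leave real ciliated cells unclassified. The short reaction would deserve a trial for absolute molecule counts, but nobody needs those here.

So I'll lower the concentration and keep the night. I couldn't have deduced that 6 nM is enough. It is one laboratory's finding that this reduces nonspecific amplification and leaves spots fit for classifying cells.

For five slides I need 496 µL of buffer and 1 µL of each of the four hairpins, heated separately to 95 °C for 90 seconds and cooled in the dark for 30 minutes. Incubation will be 12 to 16 hours. My first run will also include 20 and 60 nM on adjacent sections, with no-probe controls throughout, and I'll move up only if recognisable airway cells go undetected at 6.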